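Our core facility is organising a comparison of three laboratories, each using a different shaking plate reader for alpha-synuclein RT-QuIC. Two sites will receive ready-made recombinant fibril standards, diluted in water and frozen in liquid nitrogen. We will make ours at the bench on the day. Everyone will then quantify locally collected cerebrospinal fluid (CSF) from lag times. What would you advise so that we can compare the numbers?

Send everyone single-use concentrated stock to dilute freshly into a shared seed-negative CSF pool. Otherwise, handling could masquerade as an instrument difference. Water standards can react sooner after one freezing, particularly the weakest, and sooner again after five, lowering those sites' estimates. CSF standards show no clear shift. This rests on little evidence, so have each site check zero, one and five freezes in both liquids.

Also circulate several donors' negative CSF for identical spiking beside water, since CSF may speed one site's reaction and slow another's. Between-donor quantities remain approximate.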